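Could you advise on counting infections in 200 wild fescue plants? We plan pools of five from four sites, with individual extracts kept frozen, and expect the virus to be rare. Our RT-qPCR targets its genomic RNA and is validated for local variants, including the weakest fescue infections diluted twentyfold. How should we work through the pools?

Before clearing a pool, I ask whether the signal needs anything besides the target, since true positives can fail that additional demand. Screens for T cell multiplication, for example, discard some receptors that enable tumour killing.

Small RNA surveys have this weakness. They rely on the plant to chop up viral RNA, and heavily infected pools can look blank, possibly through weak silencing. Your assay reads the genome itself, so no host processing is required, and fivefold dilution is within its validated range.

Use ordinary two-stage testing. Run the forty pools with your usual controls, score negative pools as five negatives, and test each member of the positive ones. Report infected plants out of 200, with a binomial interval.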